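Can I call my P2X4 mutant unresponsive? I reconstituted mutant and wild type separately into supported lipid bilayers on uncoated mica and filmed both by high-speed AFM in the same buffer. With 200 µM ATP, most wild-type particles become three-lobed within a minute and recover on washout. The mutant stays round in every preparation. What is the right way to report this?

Score the fraction of three-lobed particles before and after ATP, at identical times for both proteins and blind to their identity. Report the difference with a confidence interval, using independent preparations as replicates.

A receptor can look falsely inactive when it is stuck tightly to polylysine, and that calls for weaker attachment. Yours are in bilayers without that coating, where wild type responds promptly, so there is no reason to change the support. Your reading stands: the mutant shows no detectable ATP-induced shape change at this dose over the period you observed.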